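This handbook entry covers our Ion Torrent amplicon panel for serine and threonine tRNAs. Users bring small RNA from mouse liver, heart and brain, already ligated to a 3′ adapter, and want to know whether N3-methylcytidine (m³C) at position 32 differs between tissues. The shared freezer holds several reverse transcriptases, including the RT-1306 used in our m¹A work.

1. Choose ProtoScript II. Despite its M-MuLV ancestry, it crosses m³C and miscopies it heavily, slightly more than RT-1306 or HIV-1 RT. Being evolved for m¹A does not make an enzyme best here.
2. Treat a portion of each sample with AlkB D135S for two hours at 25 °C, because genuine signal should fall after demethylation.
3. Copy both portions in the supplied buffer with 1 mM dNTPs and 10 mM DTT, which supports bypass. Incubate for one hour at 42 °C and 16 hours at 35 °C.
4. Divide non-C calls by coverage, since m³C appears as substitutions, mainly T. To exclude noise, initially require at least 20 reads, 20% mutation and a halving after AlkB.
5. Report tissue differences as relative, because absolute occupancy needs calibration.
6. Before substituting enzymes, test them on synthetic m³C RNA, as the ranking covers one sequence context and could shift with optimized HIV buffers. Ligate an adapter to that cDNA, since amplicons hide stops, and compare mutated read-through reads divided by all reads reaching the site.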